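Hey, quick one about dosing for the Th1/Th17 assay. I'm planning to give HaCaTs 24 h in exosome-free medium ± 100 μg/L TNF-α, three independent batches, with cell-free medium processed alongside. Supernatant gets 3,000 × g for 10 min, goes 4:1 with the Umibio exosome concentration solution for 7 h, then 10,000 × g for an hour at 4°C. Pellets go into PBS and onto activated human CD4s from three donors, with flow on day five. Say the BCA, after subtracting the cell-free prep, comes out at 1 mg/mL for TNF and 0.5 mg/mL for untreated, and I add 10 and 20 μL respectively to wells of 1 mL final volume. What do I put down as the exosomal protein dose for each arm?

I'll follow the protein from the HaCaTs to the well. The supernatant holds exosomes, larger vesicles, soluble protein and debris. The 3,000 × g spin removes cells and large fragments, but small endoplasmic reticulum fragments from damaged cells could stay suspended and precipitate with the exosomes. To skew the comparison, they would have to supply a substantial share of one arm's protein. TNF-α alone for 24 h usually kills few HaCaTs, so I doubt that they would.

Precipitation also brings down some soluble protein. The cell-free subtraction accounts for the medium and reagent, though not for proteins secreted by the cells, so I would describe the material as exosome-enriched. Could the added TNF-α inflate the reading? At 0.1 μg/mL, even complete recovery from 10 mL would give only 1 μg, and most should be discarded with the supernatant.

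Vesicles left unpelleted or stuck to the centrifuge tube are lost before the BCA, so they lower the yield without changing the dose. Provided the suspension is well mixed, what you assay is what you pipette. That gives me 10 μL × 1 μg/μL for the TNF arm and 20 μL × 0.5 μg/μL for the untreated arm.

I'd put down 10 μg/mL, or 10 μg per 1 mL well, for both arms, specifying that this is total protein in the exosome-enriched preparation, measured by BCA after subtracting the cell-free control.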